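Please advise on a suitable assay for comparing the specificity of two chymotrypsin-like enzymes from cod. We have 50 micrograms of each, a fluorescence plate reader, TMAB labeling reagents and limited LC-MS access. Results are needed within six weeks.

I'd compare kcat/Km on the plate reader across AMC substrates with phenylalanine, tyrosine, tryptophan or leucine at P1, then use a TMAB-labeled library for preferences on both sides of the cut. TMAB alone could mislead you about tyrosine, a key chymotrypsin target. Reagent impurities can iodinate tyrosine and histidine and cyanylate cysteine unequally between tags, mimicking or hiding cleavage.

- In week one, run the AMC panel and match activities (excitation 380 nm, emission 460 nm). Start with 1 to 10 nM enzyme at pH 8 and 20 °C, with 10 mM calcium chloride. Freeze the remaining enzyme in aliquots.
- In weeks two and three, prepare a tryptic digest of several proteins and remove the trypsin by ultrafiltration. Incubate 10 µg portions with each enzyme at three tenfold dilutions for 30 minutes, alongside a no-enzyme control. Use HEPES, since Tris and ammonium buffers consume TMAB.
- Stop with acid and heat, readjust the pH, label, quench and pool. Duplicates with swapped labels need about four runs if you have four channels. Your batch may be clean, so add one run comparing identical aliquots across all tags.
- In weeks four and five, compare substrate losses and cleavage sites, leaving week six for repeats. Search for iodination and cyanylation. Unless the identical aliquots show equal channels and negligible side products, exclude all peptides containing tyrosine, histidine or cysteine from quantification, even unmodified ones, and report them as untested.

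This should use under 10 µg of each enzyme. Book the LC-MS time now, adding label-free runs if you need the excluded peptides. If it falls through, the AMC panel stands alone, though it misses preferences after the cut.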